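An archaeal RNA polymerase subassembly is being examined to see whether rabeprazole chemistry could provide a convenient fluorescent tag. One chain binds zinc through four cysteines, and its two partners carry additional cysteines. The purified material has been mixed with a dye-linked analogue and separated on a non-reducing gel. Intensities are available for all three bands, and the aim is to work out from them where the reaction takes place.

Equating brightness with reactivity could select the wrong chain, because a band records only where the dye ended up.

The probe is apparently activated at zinc and joins a ligand through a disulfide. Free thiols, including ligands released as zinc leaves, can attack that bond. Thus, target signal = label captured − label released − label transferred.

To a first approximation, an adduct survives for time t with probability exp(−kSt), where S is the effective free thiol concentration and k is the exchange rate constant. A final quench recovers nothing already lost, so both S and t must be small during labelling.

N-ethylmaleimide (NEM) lowers S while largely sparing zinc-bound cysteines, which still capture probe. Because new thiols appear during the reaction, it must stay present.

Accordingly, incubate reductant-free protein with 20 mM NEM for 10 minutes, add half a volume of 3 µM probe, and add non-reducing sample buffer 2.5 minutes later.

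Some zinc sites will be alkylated, so intensity does not measure occupancy. Evidence across proteins is thin. Compare 0, 1, 10 and 50 mM NEM, keeping the lowest that gives sharp, selective labelling.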